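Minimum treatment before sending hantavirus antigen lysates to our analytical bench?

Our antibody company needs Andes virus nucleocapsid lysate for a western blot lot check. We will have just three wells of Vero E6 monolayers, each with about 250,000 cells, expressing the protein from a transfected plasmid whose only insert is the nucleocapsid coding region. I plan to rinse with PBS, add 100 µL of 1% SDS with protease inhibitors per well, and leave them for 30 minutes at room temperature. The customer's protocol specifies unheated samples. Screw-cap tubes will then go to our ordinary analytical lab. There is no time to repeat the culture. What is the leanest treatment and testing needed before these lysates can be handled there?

The name Andes virus makes me think of containment, so I need to trace what has actually entered these wells. An infected Vero E6 monolayer would have received all three genome segments and could shed infectious particles. These cells receive a plasmid carrying only the nucleocapsid coding region. The two lysates might give the same band, but this culture has no viral polymerase, envelope glycoproteins or complete genome segment, and so cannot produce hantavirus.

Could the protein itself change that? Nucleocapsid binds RNA and oligomerises, and some complexes might survive in unheated SDS. They still couldn't replicate. At most they would add higher bands to the blot, under the very conditions the customer has specified. Nor does the host line raise a special concern, since Vero E6 is an established line and nothing described involves exposure to virus or infected material.

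Would I trust thirty minutes at room temperature? For infected cells, release would depend on a validated inactivation procedure. Here the detergent only has to extract protein. Each well gets 1 mg of SDS for perhaps 50 to 100 µg of cellular protein, comfortably above the roughly 1.4 to 1 mass ratio needed for saturation. The PBS rinse removes most serum protein, and the inhibitors limit degradation. Released DNA may make the lysate stringy, but that is an ordinary pipetting nuisance.

With only about 300 µL and no second culture, any addition has to earn its place. Heating would depart from the customer's protocol, while an infectivity test would consume sample and time looking for a virus that was never introduced.

I would go ahead exactly as planned: rinse, lyse in 1% SDS with inhibitors for 30 minutes, and send the unheated lysates in screw-cap tubes for routine handling. I am confident that no additional inactivation or release testing is needed, because these cultures contain no infectious hantavirus.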